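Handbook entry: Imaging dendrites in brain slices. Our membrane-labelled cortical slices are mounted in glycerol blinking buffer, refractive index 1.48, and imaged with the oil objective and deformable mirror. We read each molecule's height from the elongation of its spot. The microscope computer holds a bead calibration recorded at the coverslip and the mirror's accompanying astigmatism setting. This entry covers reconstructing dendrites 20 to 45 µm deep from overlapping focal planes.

Most people would correct aberrations and add the saved astigmatism. However, leftover higher-order spherical aberration rounds deep spots, compressing z, and recalibrating cannot restore sensitivity. Increase astigmatism with depth instead.

1. Simulate the point spread function at each depth, refocusing and removing only mirror-corrected modes, because the rest weaken elongation.
2. Tabulate the astigmatism that reproduces the coverslip curve of width difference against z, so one calibration serves throughout.
3. Correct each site, then add its tabulated amplitude, since depth determines the need.
4. Check that shared structures coincide between planes, because sharp lateral detail cannot validate z.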